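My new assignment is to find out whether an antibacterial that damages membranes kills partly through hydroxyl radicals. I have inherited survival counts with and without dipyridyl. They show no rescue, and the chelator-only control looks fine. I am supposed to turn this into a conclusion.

I can't conclude anything until I know that radicals fell in the co-treated cells. Dipyridyl can be harmless alone yet worsen such a compound's radical signal, DNA damage and killing. That varies by compound, so I must check mine. I'll repeat the counts alongside hydroxyphenyl fluorescein cytometry, crossing compound and solvent with 0, 250 and 500 µM chelator. Continued killing at baseline signal would suggest radicals aren't required, while a persistent signal leaves me undecided. Either way, I'll also compare killing and signal with and without oxygen, leaving out the chelator.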